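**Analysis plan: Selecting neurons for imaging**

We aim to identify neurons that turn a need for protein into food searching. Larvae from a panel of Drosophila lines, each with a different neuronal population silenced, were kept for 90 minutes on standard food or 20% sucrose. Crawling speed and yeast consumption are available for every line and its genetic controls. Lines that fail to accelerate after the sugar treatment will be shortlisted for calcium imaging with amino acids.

These speed differences arise in animals that lose water to 0.58 M sucrose while also going without protein. Such larvae drink roughly double the usual amount, and water alone restores approximately normal crawling. Ranking lines by lost acceleration could therefore send thirst neurons forward for imaging.

Before shortlisting, we will retest candidates and genetic controls in three time-matched groups: fed, left on sucrose, and given 15 minutes on plain water after sucrose. Rinses will be brief and identical. We will measure speed, drinking and yeast intake in each group, since rescue of one readout says little about another.

Acceleration that water removes in controls will be assigned to water balance, and lines lacking it will become candidates for that pathway. Any remainder will be treated as possibly nutritional. If none remains, speed will not guide the protein shortlist.

Protein appetite candidates will be chosen from yeast intake, checking that complete food containing 20% sucrose leaves intake normal. Assignments will remain provisional, because dehydration is inferred and contributions from sugar or protein hunger are not excluded.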